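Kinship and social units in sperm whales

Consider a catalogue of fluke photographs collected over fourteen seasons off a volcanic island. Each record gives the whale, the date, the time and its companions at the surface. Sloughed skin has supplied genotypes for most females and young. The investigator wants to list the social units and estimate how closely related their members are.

A list drawn straight from the pooled catalogue may understate relatedness by joining families that began apart. The customary rule links whales identified within two hours of each other in at least two years, and its links never expire. Converging families acquire many links, so searching for a single bridge will not expose them.

Treat that list as provisional. Within each unit, for every well-observed year, calculate the half-weight index, 2x/(a+b). Here x counts days a pair shared a surface cluster, and a and b count days each was identified. Divide each yearly network by eigenvector-based modularity; values above roughly 0.3 suggest subdivision. Then tabulate the subsets' days together and apart.

A sustained rise from separation to near-constant company indicates a merger, so keep the original units and record its timing. Where association only fluctuates, keep one unit and label its modules, which may be matrilines. This distinction rests on few cases and has no validated cutoff, so test kinship with subsets both pooled and split. Sparse years cannot demonstrate cohesion.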